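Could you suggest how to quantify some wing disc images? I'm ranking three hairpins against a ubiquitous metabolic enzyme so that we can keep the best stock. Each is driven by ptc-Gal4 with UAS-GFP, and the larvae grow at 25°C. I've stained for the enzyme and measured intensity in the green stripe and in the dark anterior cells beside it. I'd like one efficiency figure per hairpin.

A quick ratio of stripe to neighbors could make your best hairpin look mediocre. Gal4 can silence a gene where its reporter is invisible, through weak or earlier activity, and that would shrink your denominator. The ovary offers a precedent: c587 RNAi depletes GFP-negative cap cells along with escort and early follicle cells, even when flies stay at 18°C until adulthood and only then go to 29°C. That doesn't establish how far ptc reaches, so give your driver its own map.

First, raise driver-only controls at 25°C, and stain and image them alongside all three knockdowns. Second, define regions without relying on Gal4, using disc anatomy and a compartment marker such as Ci. Include the stripe, adjacent anterior, distant anterior and posterior cells. Third, subtract background and divide each region's knockdown intensity by the matching control region's intensity. One minus that ratio is your efficiency.

Rank the hairpins on the stripe value, but report every depleted region, since later phenotypes could arise in any of them. Accept an internal reference only after it matches controls.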